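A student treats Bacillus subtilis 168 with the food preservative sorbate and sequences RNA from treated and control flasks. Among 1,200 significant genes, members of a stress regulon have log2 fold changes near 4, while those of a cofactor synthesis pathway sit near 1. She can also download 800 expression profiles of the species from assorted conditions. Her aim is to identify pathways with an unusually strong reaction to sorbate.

1. Has the stress regulon necessarily reacted more unusually?

No. Its genes may routinely move that far, whereas the cofactor genes may hardly ever double. Log2 fold change (LFC) partly reflects this general variability, called transcriptional plasticity (TP), so enrichment on LFC tends to overlook constrained pathways.

2. How should she rank the genes?

She should normalize and filter the downloaded profiles, then fit the genes' standard deviations of log2(RPKM + 1) against their means (LOESS, span 0.7, degree 1). TP equals residual plus average fitted value. Taking significant upregulated and downregulated genes separately, she then fits log10|LFC| against log10(TP) (span 0.5, degree 1). Residual e and the direction's mean fitted value m give the score for preranked enrichment: sign(LFC) × (10^e + 10^m).

3. How can she judge the outcome?

A positive Spearman correlation between TP and magnitude should fall to about zero. Newly enriched pathways should tend toward low TP, and they need independent confirmation. An advantage over Wald ranking is unproven, so she should report that too.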